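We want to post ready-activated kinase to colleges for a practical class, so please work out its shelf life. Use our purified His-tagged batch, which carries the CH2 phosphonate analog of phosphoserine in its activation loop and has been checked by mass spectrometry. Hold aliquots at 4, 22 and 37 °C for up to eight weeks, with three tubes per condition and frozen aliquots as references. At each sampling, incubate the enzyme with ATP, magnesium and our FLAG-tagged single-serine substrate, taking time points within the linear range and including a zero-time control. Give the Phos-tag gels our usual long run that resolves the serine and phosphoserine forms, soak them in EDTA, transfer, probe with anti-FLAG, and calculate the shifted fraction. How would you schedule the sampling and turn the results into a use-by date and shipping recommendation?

The first loss I'd worry about in an activated kinase is dephosphorylation, but the CH2 phosphonate cannot be hydrolysed that way, so I expect any decay to come from unfolding, aggregation, proteolysis or sticking to the tube. The activity assay captures all of these. Whether the analog binds Phos-tag normally is irrelevant, because anti-FLAG detects the substrate, which receives ordinary phosphate from ATP. Its single serine should give one shifted band, which our long run already resolves.

The phosphorylated form could transfer less efficiently, but the EDTA soak addresses that, and a modest residual bias should largely cancel against frozen references on the same blot. Substrate depletion could hide decay, since an enzyme at half strength eventually reaches the same endpoint, but linear-range time points prevent this. With conversion up to roughly 20%, I'd expect triplicates to distinguish a loss of a quarter, though probably not a tenth. That is adequate for a class.

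Gel capacity is the tighter limit. Three temperatures plus references, with three tubes each and four reaction times including zero, make 48 lanes, or about four gels per sampling. Seven samplings are manageable, and they belong mostly early, when the warm tubes may change fastest and a parcel would be in transit. I wouldn't extrapolate from 37 to 4 °C, since unfolding can accelerate steeply with temperature.

I'll run the study as written, sampling on days 0, 1, 3, 7, 14, 28 and 56, and expressing each slope of shifted fraction against time relative to that day's frozen reference. The use-by date will be the last sampling at which the lower 95% confidence bound on the fitted 4 °C activity exceeds 70%, capped at eight weeks from thawing. If activity stays near 90% or better for a week at 22 °C and three days at 37 °C, I'll recommend ordinary post and refrigeration on arrival, shortening the date to allow for that loss. Otherwise, it goes overnight with cold packs.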